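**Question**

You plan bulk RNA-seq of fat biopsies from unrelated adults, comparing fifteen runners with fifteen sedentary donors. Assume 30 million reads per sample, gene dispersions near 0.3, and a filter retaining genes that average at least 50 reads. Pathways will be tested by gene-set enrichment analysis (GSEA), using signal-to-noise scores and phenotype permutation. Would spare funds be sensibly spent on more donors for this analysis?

**Model answer**

The score compares items measured with potentially unequal precision, and replication cannot cure a score that rewards an irrelevant trait. Likewise, adding mice cannot stop pressure-sensing cages from overstating sleep under sedation, probably by counting motionless waking.

In RNA-seq, the corresponding trait is read count. Among very similar replicates, abundant changed genes earn extreme scores that vanish on shuffling, making their sets falsely significant. This requires counting noise to be a substantial part of the variance.

Here the dispersion is 0.3. Variance is μ + αμ², so even at 50 reads, counting contributes 50 while biological variation contributes 750. Scores have essentially stopped growing with count throughout the retained range. Extra donors will therefore buy real power. Recruit them to both groups and keep phenotype permutation as planned.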